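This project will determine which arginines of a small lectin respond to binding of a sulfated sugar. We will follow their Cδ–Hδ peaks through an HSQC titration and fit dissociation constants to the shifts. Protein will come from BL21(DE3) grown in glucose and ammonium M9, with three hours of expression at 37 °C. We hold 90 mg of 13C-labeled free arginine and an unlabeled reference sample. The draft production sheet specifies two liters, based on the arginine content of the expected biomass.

**Sample production.** The binding fits require peaks strong enough to track throughout the titration. Two liters would supply only 45 mg/L, and feedback inhibition does not make that biomass allowance adequate. Enrichment depends sigmoidally on concentration, remaining small to about 40 mg/L and surpassing 85% between 80 and 120 mg/L. We will therefore use 100 mg/L, in a 100 mL pilot followed by an 800 mL preparation. Label goes in at an OD600 of about 0.6, 30 minutes ahead of induction.

**Verification.** Support for this range is narrow and findings elsewhere are inconsistent, so the pilot will be assessed first. From labeled and reference HSQC spectra, we will take height ratios for the natural-abundance methyls (mean s) and each arginine Cδ–Hδ peak (R), discarding noisy reference peaks. The mean of 0.011 × R/s approximates enrichment.

**Decision and fitting.** If enrichment is near 85% or higher, production and titration proceed. Otherwise, we will test small cultures across 40–160 mg/L and scale up the lowest plateau dose. Peaks too weak to follow will be reported as undetermined.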